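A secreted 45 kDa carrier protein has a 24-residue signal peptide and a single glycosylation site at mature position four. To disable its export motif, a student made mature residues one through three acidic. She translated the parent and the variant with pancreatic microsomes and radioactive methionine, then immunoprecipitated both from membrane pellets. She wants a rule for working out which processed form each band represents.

First build standards that cannot be glycosylated, by changing the acceptor asparagine to glutamine in both parent and variant. The need follows from what sets mobility:

Apparent mass ≈ mature chain + retained signal peptide + glycan + charge effect.

The signal peptide contributes 24 × 0.11, or about 2.6 kDa, and a glycan contributes 2–3 kDa, so size cannot separate them. Nor does an intact sequon fix the glycan term. The parent can be glycosylated despite adjacent co-translational receptor binding, whereas acidic residues can prevent glycosylation and spare cleavage.

Subtraction isolates the terms. Remove untranslocated precursor with proteinase K, and run everything on one long gel. Each protein minus its own standard gives its glycan term. Any gap between the standards reflects charge or failed cleavage, which a third, cleavage-blocked glutamine construct distinguishes. Thus a variant matching the first two standards, below the parent, is cleaved but unglycosylated.

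Support for this loss is narrow, and outcomes vary among mutants and laboratories. Verify yours with Endo H, which lowers only glycosylated bands.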